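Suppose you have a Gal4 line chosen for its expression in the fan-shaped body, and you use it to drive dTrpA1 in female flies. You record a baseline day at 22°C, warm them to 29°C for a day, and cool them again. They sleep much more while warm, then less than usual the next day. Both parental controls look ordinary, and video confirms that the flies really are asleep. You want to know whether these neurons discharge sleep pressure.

First, repeat the experiment with tsh-Gal80, and ask of each phase separately whether it survives. Many brain drivers also label the ventral nerve cord, so brain cells may induce the sleep while cord cells cause the later loss. Your parental controls and video cannot locate either effect. Gal80 expressed from tsh removes the cord contribution, provided your target does not express tsh. Confirm that with GFP, imaging brain and cord at identical settings.

Run the flies and both parental controls together, with and without Gal80, keeping sex and lighting unchanged. For activation, and again for recovery, subtract the controls' change from baseline from the experimental flies' change. Test directly whether Gal80 alters each effect.

If induction remains comparable and the loss disappears, the loss needs tsh-expressing cells, and you should not call it rebound. If both phases remain, homeostasis is possible but unproven. If both disappear, neither belongs to your brain target alone. The evidence for this separation is narrow, so let the cross tell you whether it applies to your line.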